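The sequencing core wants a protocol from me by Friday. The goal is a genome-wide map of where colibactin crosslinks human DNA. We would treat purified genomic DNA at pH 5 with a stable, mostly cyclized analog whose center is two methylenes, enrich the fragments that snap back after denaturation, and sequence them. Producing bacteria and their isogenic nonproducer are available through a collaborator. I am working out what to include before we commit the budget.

Deeper sequencing will only sharpen a map of the analog's sites. On short duplexes, this analog at pH 5 strongly crosslinks sites with two central GC pairs, while bacterial colibactin at pH 7.4 leaves them essentially uncrosslinked. The mismatch probably stems from losing the charged center. My enrichment could therefore fill the library with the wrong fragments.

A cheap gel comes first. I need a duplex carrying one native AT-rich site and a partner with both central pairs switched to GC, since colibactin tolerates a single switch. Both go to the collaborator for producer and nonproducer exposure. I will treat the same pair with analog at pH 5 and in the bacterial medium, including vehicle and staying below saturation.

After denaturing electrophoresis, I will divide each crosslinked band by the sum of crosslinked and uncrosslinked bands and see which duplex each agent favors. Agreement would lead to central, reacting and flanking variants, then base mapping.

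Friday's protocol will specify bacterial exposure, with the analog allowed only after matching in both ranking and reacting bases.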